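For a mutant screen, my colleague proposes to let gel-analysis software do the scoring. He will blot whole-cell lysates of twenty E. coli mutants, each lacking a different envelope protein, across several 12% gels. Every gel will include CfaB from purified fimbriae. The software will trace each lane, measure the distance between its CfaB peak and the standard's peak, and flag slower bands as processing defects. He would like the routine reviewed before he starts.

The routine needs a different zero point. CfaB travels more slowly in E. coli whole-cell lysate than it does as purified protein, so the software would measure a real offset even in mutants that process it normally. Precise peak finding and replicate gels will not help, because the bias points the same way each time. Purified CfaB mixed into lysate runs at about the native position and supplies the reference he needs.

I recommend these changes.

1. Grow a CfaB-negative strain alongside the mutants. Its lack of native CfaB ensures that the reference peak comes from the added protein.
2. Bring that strain and every mutant to one cell density in one suspension buffer. This matching matters most, since it accounts for the shift whether it arises from cell contents, buffer or load.
3. Make a reference by adding purified CfaB to the negative lysate, starting at 500 ng per lane. Keep a pure standard containing the same amount.
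4. Reserve some negative lysate with nothing added, so that background peaks can be excluded from scoring.
5. Add one volume of 2x Laemmli buffer to each sample, heat them identically and load equal volumes. Put all three controls on every gel, with the two standards adjacent.
6. Have the software calculate each offset as the distance travelled by the mixed standard minus the distance travelled by the mutant's band, within the same gel.
7. Inspect lanes with a clearly positive offset. An uncleaved signal peptide adds real mass, so changing the reference will not erase the defect he is seeking.

Normally processed CfaB should score near zero while still sitting above the pure protein. He should anchor the software to the mixed lane on each gel and take forward only mutants whose bands clearly trail it.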